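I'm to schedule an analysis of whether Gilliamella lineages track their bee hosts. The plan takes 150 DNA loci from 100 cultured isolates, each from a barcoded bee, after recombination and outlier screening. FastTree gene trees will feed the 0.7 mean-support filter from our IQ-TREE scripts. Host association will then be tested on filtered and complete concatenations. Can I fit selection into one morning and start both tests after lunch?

Misidentified hosts are the obvious danger, but the barcodes cover that. The timetable, though, relies on a quicker tool inheriting a slower tool's cutoff. Any consistent offset between tools moves the real bar, although the number in the script stays put.

In this case the bar drops. FastTree's supports are much higher, probably from a poorer model fit, and I'd expect it to discard under a tenth of the loci instead of about half. I'd spend the afternoon analysing virtually the same alignment twice, then mistake the agreement for robustness.

I can't pair FastTree with that cutoff, so I'll schedule IQ-TREE with `-m MFP -fast -alrt 1000 -T 1`, one locus per core. It needs around five times as long, so I'll start it the evening before. In the morning I'll average the internal supports with zeros included, divide by 100, and confirm that 0.7 removes a substantial share before launching the two concatenations.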